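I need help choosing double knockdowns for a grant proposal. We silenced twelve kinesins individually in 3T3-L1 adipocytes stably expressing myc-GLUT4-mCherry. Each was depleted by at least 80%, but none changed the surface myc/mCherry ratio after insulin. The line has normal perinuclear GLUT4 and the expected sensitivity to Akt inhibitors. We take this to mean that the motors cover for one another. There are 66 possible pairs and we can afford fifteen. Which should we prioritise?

Choosing pairs assumes that the single knockdowns leave native GLUT4 alone, and you have shown only that the reporter was unaffected. Tagged GLUT4 can localise properly and obey inhibitors while barely registering depletion of real regulators. Spend the first part of the budget on the singles.

First, repeat all twelve in parental and reporter adipocytes side by side. Add non-targeting siRNA and roughly ten established regulators, among them Rab10, Stx16, Trarg1, Stx6 and Vps45, and verify equivalent depletion. Akt1/2 and Tbc1d4 make unreliable benchmarks.

Next, treat for 20 minutes with no insulin, 0.5 nM or 100 nM in bicarbonate-buffered medium. Label native GLUT4 on parental cells with LM048 while they are alive, cold and glucose-free, and fix afterwards, since this antibody depends on conformation and binds nonspecifically in permeabilised cells. Look for about a fivefold insulin response and reduced staining after GLUT4 knockdown. Label myc on reporter cells and endogenous transferrin receptor on both. Measure total GLUT4 too, as a kinesin knockdown that lowers the protein could leave your ratio unchanged.

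Then divide each signal by its non-targeting control within line, cargo and dose, and fit reporter-line response = intercept + slope × parental response across knockdowns. A GLUT4 slope close to one, with only replicate-sized scatter, qualifies the reporter. A flat GLUT4 slope beside a transferrin receptor slope close to one implicates it, and no correction factor will recover the lost effects. Two flat slopes call for checking transfection and noise.

Finally, let the parental results decide the proposal. Follow up individually any kinesin that changes native GLUT4. Only for those still negative should you consider residual protein or redundancy, starting with closely related pairs expressed in adipocytes. This failure is documented for just one construct and cell model, so your negatives may hold, but test them before building on them.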